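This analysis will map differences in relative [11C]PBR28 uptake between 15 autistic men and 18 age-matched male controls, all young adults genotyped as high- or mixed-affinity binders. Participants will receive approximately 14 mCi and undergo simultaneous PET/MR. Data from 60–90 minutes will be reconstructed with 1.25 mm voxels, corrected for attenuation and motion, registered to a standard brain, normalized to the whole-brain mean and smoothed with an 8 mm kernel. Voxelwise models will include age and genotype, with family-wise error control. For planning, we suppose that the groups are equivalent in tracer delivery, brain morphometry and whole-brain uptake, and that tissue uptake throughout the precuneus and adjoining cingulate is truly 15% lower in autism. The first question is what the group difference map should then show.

The map should show a broad, contiguous area of lower relative uptake in the autistic group across the precuneus and adjoining cingulate. The deficit should approach 15% in its interior and taper at the edges, with little systematic difference elsewhere.

Blurring could erase a deficit only a few millimetres wide, because scanner resolution and the 8 mm kernel together give an effective resolution of roughly 9–10 mm, despite the 1.25 mm voxels. This region, however, extends over several centimetres and spans the midline. Mixing with neighbouring tissue will soften its borders and trim the amplitude somewhat, while preserving most of the contrast. Equivalent morphometry means both groups undergo the same mixing. Equal whole-brain uptake also gives them the same denominator, so normalization preserves the proportional difference.

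The effect is likely to survive correction. If residual between-person variation in smoothed, normalized uptake is roughly 5–7%, groups of 15 and 18 give a standard error of about 2–2.5%. An observed deficit of 12–15% would then yield t values of roughly 5–7, around or above a typical voxelwise family-wise error threshold. The significant cluster may be smaller than the affected area, since its weaker margins will drop out first.

We will read such a cluster as lower [11C]PBR28 uptake relative to whole brain in the precuneus and adjoining cingulate in autism.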